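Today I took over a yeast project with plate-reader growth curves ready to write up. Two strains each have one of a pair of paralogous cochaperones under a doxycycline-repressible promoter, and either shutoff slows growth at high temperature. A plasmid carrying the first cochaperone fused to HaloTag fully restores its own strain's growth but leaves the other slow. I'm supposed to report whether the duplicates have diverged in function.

My only negative result comes from a fusion. Whatever the depletion method, HaloTag could leave this protein fit for its own work yet unable to cover its paralog's, so self-complementation settles too little.

I'll give both strains each untagged gene, the fusion or empty vector, keeping backbone and promoter constant. Then I'll blot for levels and compare growth with unrepressed cultures. Untagged cross-complementation would show substitution at that dose. I'll report divergence only if the untagged protein is well expressed and complements itself, yet fails where its paralog works.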